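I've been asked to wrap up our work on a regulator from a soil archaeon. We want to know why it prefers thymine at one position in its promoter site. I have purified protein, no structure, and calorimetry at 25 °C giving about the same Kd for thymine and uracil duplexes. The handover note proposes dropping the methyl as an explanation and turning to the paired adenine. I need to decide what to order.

Dropping the methyl assumes that the protein holds both duplexes the same way, and I haven't established that. It could deform the uracil DNA and win back whatever the methyl provided. Support for this idea is narrow, so I need my own evidence.

My priority is to add the methyl to another base. I'll order C:G and 5-methyl-C:G versions plus fresh T:A and U:A, all around 60 base pairs, and get replicate Kd values. Then I'll see whether RT ln[Kd(C)/Kd(5-methyl-C)] exceeds its error while RT ln[Kd(U)/Kd(T)] stays near zero, taking RT as 0.59 kcal/mol.

I also need six DNase I lanes, covering T, U and methyl-C with and without saturating regulator, each labeled at one end of one strand. The protein-free lanes will keep me from mistaking an effect of the base itself for a changed complex.

Rescue with native-looking protection would keep the methyl as my explanation, though it wouldn't prove contact. Losing specific binding with both cytosines would settle nothing. I'll turn to the adenine if both estimates are negligible, specificity survives and the patterns agree.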